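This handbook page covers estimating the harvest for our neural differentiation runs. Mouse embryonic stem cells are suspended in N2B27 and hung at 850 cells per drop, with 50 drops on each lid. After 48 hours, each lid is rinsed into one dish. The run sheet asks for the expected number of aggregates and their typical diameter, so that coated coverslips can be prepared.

1. Photograph ten intact drops before rinsing. N2B27 drops typically hold several unequal aggregates, so the one-aggregate rule from serum/LIF drops or round-bottomed wells undercounts them.
2. Calculate the mean count per drop, k. The evidence is qualitative, so no standard value exists.
3. Enter 50 × k × the fraction recovered as each lid's yield.
4. Record all diameters, because omitting small aggregates exaggerates size and uniformity.
5. Compare the harvest with your estimate. A large shortfall suggests loss, fusion or overlooked small aggregates, even if you collected exactly 50.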